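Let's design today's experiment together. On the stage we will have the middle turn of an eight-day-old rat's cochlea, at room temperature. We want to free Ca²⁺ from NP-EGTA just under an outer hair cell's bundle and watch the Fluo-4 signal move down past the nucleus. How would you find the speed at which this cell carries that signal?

Many of you would deliver the reagents through a patch pipette at the base. But in these cells, whole-cell loading makes the journey from apex to base take about three times as long as it does in intact cells loaded with AM esters. You would be crediting the cell with a speed that depends on your preparation.

So leave the membrane unbroken. Incubate the explant with both AM esters at 20 µM for 40 minutes at 37°C, rinse, and image straight away at room temperature. Flash the apex, and read your speed from that intact cell's plot of ΔF/F₀ against position and time.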